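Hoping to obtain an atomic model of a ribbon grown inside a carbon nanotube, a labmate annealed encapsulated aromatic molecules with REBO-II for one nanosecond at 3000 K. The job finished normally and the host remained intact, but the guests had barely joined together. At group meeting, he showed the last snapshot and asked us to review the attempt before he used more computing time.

Most people would turn up the heat, but that destabilizes the host. Bound hydrogen is probably blocking fusion, yet stripping it away encourages cages, because capped edges keep a ribbon flat. He should retain every hydrogen atom and soften the C–H bond to about 3.8 eV by moving its attractive exponent from 1.4344 to 1.54 Å⁻¹. There is little margin, so he should test each hundredth from 1.50 to 1.57. The right setting combines plentiful hexagons, a nearly planar sheet and about three attached hydrogens for every ten guest carbons.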